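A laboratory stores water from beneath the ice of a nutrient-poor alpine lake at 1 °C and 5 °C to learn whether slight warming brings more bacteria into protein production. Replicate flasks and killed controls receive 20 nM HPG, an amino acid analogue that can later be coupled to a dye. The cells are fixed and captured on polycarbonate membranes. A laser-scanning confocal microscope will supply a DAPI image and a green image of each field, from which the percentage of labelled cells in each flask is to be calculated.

The decisive step is to attach the dye as a picolyl azide while the membrane is still free of agarose. The reason follows from what a pixel records.

Write a cell's brightness as I = k × e × H + B, where H is incorporated HPG, e is the fraction coupled to dye, k is instrument response and B is background. A cell is scored when I exceeds B by some margin M, set by the scatter among killed cells. The smallest detectable incorporation is therefore H = M / (k × e).

In cold, starved water, many cells lie near that limit. Subtracting average background leaves its scatter behind, and raising detector gain amplifies M along with k. The useful changes are to raise e and lower the background. Copper-chelating picolyl azide raises e enough to reveal about twice as many faint cells. Clicking before embedding roughly halves B, and leaving the membrane behind can cut it about threefold.

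The procedure follows directly.

1. React unembedded live and killed wedges in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, unlit, at room temperature.
2. Give three washes of about 20 ml ultrapure water, and dry for 10 minutes at 37 °C.
3. If CARD-FISH is wanted, embed at this point in 0.1% low-melting agarose, permeabilise and hybridise, having first tested retention.
4. Dry the cell side against a slide thinly coated with 3% gelatine and lift off the membrane. Check it for leftover cells and compare counts with initial values.
5. Hold laser power, gain, pinhole and dwell time constant, without saturation, and image at least 800 DAPI cells per flask.
6. Choose M so that under 2% of killed cells pass, and divide DAPI-coincident positives by all DAPI cells.

These approximate gains rest on sparse marine evidence. Confocal optics may reject some membrane glow, so measure the benefit of transfer on paired wedges.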